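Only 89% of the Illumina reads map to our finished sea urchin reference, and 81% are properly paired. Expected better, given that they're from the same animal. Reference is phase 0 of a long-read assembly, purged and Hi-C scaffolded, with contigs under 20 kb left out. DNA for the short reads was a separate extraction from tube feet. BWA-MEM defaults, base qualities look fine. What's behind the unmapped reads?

Most likely, they come from sequence the animal has but your reference lacks. Sea urchins are extremely heterozygous, often differing by several percent between haplotypes, with many large indels. Phase 0 represents only one allele at each locus, so reads from insertions or very divergent stretches on the other fail to map or lose their pairing. Purging and the 20 kb cutoff will have removed more, especially repeats.

The quickest test is to take a few million read pairs and map them to phase 0 plus phase 1, the purged sequence, the small contigs and the mitochondrial genome. Count primary alignments and ignore mapping quality. If mapping rises to 97% or so, see which addition took the reads. If it's phase 1, your reference is behaving normally. If it's the small or purged contigs, restore those carrying unique sequence as unplaced scaffolds, particularly if they recover missing BUSCOs. Add the mitochondrion if it's absent, since at about 16 kb it would have fallen below your cutoff.

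If you used FALCON-Phase, also try the leftover reads against the haplotigs that went into it. By default it keeps only their aligned spans, so haplotype-specific ends can be missing from both phases. If those ends take many reads, edit the placement script to keep each haplotig from zero to its full length, then rerun from placement onward.

The next candidate is foreign DNA, because tube feet carry bacteria and other surface organisms, and that extraction was separate. Assemble whatever still doesn't map with MEGAHIT, then check GC, coverage and DIAMOND hits. Urchin sequence should sit near half or full genomic depth, while contaminants usually form separate clusters. Those reads can simply be left out, though they won't explain mapped reads that pair badly.

Adapter read-through or poly-G tails are less likely, but can hide behind good base qualities. Run fastp and check the insert sizes, then trim and remap if needed.

If the remainder is mostly satellite repeats, there's little to gain by chasing it. Run Merqury on both phases together, where completeness around 95% or better would be reassuring, and report that alongside the mapping rate. For variant calling, keep the single haplotype and filter on depth and mapping quality. If the divergent regions matter, use a graph of both phases with vg giraffe.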